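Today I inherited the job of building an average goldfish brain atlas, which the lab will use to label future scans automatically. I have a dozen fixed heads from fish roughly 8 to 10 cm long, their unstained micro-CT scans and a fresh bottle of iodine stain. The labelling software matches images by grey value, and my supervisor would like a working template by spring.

Averaging removes random noise, but it preserves any error that recurs in the same place. Iodine-soaked lenses would give me just that, hardening the beam and shading the brain near the eyes in every fish. My atlas would treat the shadow as anatomy, even after scaling to air and water.

Before anything goes into stain, then, I will remove both lenses. With the head damp, I will open a short slit at the corneal rim, divide the lens's ligament and muscle, and lift it free without dragging the eye. The eye cups and braincase stay as they are.

I will try four days in stirred aqueous 1% iodine with 2% potassium iodide (w/v) at room temperature, giving each head a fresh 50 mL daily. Daily scans of the first head will show when the slowest region has crisp borders, good contrast and an interquartile range that has begun to fall.

The size of the lens bias is unmeasured, so I will examine the orbital slices myself. The atlas notes should also record regional shrinkage and warn that brightness need not reflect tissue composition alone.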